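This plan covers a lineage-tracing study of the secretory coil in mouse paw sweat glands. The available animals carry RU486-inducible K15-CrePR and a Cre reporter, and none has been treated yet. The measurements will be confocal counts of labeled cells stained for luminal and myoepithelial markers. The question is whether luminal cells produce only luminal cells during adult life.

We will give RU486 daily on postnatal days 5–9, then let the mice age untreated. Adult induction, however convenient, also marks long-lived myoepithelial cells, even with a two-day pulse, and would mimic bipotency. At day 22, labeled myoepithelial cells divided by all labeled coil cells must be near zero per mouse, with luminal labeling clearly above vehicle controls. Later myoepithelial labeling will suggest a fate change only beyond what baseline contamination and age-matched vehicle leak explain. Because findings vary between laboratories, an adult-induced pilot with the same reporter will check the age effect.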